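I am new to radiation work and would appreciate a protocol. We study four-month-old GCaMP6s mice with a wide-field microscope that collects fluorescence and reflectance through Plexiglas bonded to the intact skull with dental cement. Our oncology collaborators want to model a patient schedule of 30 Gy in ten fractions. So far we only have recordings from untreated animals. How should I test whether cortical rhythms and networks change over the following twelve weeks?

The natural first choice is to image each mouse before and after treatment. Unfortunately, this schedule can degrade a window that is already attached. Background and blur then lower amplitudes, and noise weakens correlations, much as brain injury would. Shams cannot correct for this because their windows receive no dose. The essential change is to irradiate first and let a separate cohort replace the baseline.

1. Allocate age-matched, unoperated mice at random to radiation or sham anesthesia.
2. Give 3 Gy per weekday for ten fractions, anesthetizing shams equally often. Count the last fraction as day 0.
3. Attach windows in both groups around days 7–14, when scalp and body weight are satisfactory. This timing is practical advice and has not been validated.
4. Let the animals recover, then spend a week accustoming them to head fixation.
5. Record both groups near days 28, 56, and 84. Imaging controls only once would confuse treatment with the aging of mice and windows.
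6. Log raw fluorescence, reflectance, and vessel sharpness at each visit, holding illumination and camera settings constant.
7. Correct fluorescence for hemoglobin absorption, then compare power spectra and regional correlations between groups at each time point.

A similar loss at all frequencies points toward optics. A loss confined to certain bands above the noise floor, such as delta at 0.5–4 Hz, favors biology. Remember that amplitude follows the square root of power, so halving power lowers amplitude by about 30%.

If any mice get irradiated with windows on, confirm their deficits by electrophysiology or repeat with later implantation.

The evidence behind this precaution is slim, and it may not apply to glass, smaller doses, or fields that miss the implant. Should you need individual baselines, first demonstrate in living mice that irradiated and sham windows remain optically alike for all twelve weeks.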